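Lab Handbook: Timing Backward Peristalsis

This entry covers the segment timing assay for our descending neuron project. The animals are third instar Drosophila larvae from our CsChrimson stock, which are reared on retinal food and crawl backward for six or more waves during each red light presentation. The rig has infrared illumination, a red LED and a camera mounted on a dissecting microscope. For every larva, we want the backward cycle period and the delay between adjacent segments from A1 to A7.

Backward timing is hard to measure when animals supply too few consecutive cycles. Ordinary wild-type larvae rarely exceed two, and for them the solution is to tie a dental floss filament around the thorax and keep it in place. Our stock already gives long bouts under red light, so a tie would add handling for no benefit. Follow the usual light-driven procedure.

1. Rinse and blot a larva in dim light. Food obscures the denticle bands, and bright light can activate the neurons early.
2. Set it in a dish thinly coated with 0.8% agarose, and turn the dish over so that the ventral bands face the camera.
3. Wait 30 seconds to let the animal settle after transfer.
4. Record for 1–2 minutes at 30 frames per second while presenting the red light. Use identical light settings for all animals, because stimulus strength may affect timing.
5. Choose straight bouts containing at least three waves. Backward waves are often lopsided, and bending distorts length measurements.
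6. Measure the distance between adjacent denticle bands in every frame to obtain a length trace for each of A1–A7.
7. Find the dominant frequency f of the A7 trace. This is the number of cycles per second, so the period is 1/f.
8. Calculate multitaper coherence between each segment and A7 at f. Confirm that it is significant, since phase is otherwise unreliable.
9. Unwrap the phases to remove artificial 360-degree jumps, then convert them to seconds using delay = phase in degrees/(360f).
10. Regress delay on segment number, and take the magnitude of the slope as the intersegmental delay. A steadily traveling wave gives a nearly straight line, so recheck the tracking if points stray.
11. Describe the results as optogenetically evoked, because spontaneous reversals may run at another speed.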